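Giving every candidate the same conditions favours whichever happens to suit them. Plant breeders meet this when raising embryos from the immature pollen in eggplant anthers. On the standard medium, some lines make only shapeless tissue and seem incapable. Yet they can form embryos on a dilute, low-sugar medium with a different hormone. Nobody knows which ingredient matters. A single recipe cannot distinguish inability from a poor fit.

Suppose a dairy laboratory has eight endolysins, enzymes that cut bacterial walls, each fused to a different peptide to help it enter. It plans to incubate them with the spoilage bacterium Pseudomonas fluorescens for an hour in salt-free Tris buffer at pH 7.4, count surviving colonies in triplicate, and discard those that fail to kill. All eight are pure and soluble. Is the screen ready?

Eight different proteins are getting one set of conditions. Wherever working ranges differ, those furthest from the chosen setting are underrated, and replication only repeats the handicap. The fusions correspond to the eggplant lines, and the buffer to their medium, so a useful enzyme could be thrown away.

Against Salmonella, a fusion can show no killing in this very buffer, yet kill in another, HEPES, at the same pH, or in slightly more alkaline Tris. The reason is unknown, and for Pseudomonas this is only a suspicion. To check it, widen the screen to 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0, measured at assay temperature. Give each an enzyme-free control, and count survivors at 0, 1, 3, 6 and 12 hours. Discard only the fusions that fail throughout.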